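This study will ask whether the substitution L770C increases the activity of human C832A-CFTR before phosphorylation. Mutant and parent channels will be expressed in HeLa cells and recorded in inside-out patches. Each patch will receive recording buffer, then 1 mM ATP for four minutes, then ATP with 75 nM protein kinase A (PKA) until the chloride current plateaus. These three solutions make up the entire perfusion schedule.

**Outcome.** For each patch, we will subtract leak and divide the steady ATP-only current by the plateau current in PKA. Raw currents would be misleading because patches contain different numbers of channels. Leak subtraction matters most for the numerator, which is tiny in the parent.

**Controls.** Cysteine mutants in this background need special care when cysteine-modifying reagents are applied. In inside-out HeLa patches, the parent's own current increases two- to threefold with MTSET and is heavily and irreversibly suppressed by 50 µM MTSES. Laboratories do not all agree on these effects, so anyone applying those compounds should test their parent first. Our schedule contains only buffer, ATP and PKA. No such modification takes place, and a reagent control is therefore unnecessary.

**Comparison.** We will interleave mutant and parent recordings across transfections, plot the ratio from every patch, and estimate the difference between constructs with a confidence interval. A clearly higher ratio in L770C will be reported as an effect of the substitution on activity before PKA.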